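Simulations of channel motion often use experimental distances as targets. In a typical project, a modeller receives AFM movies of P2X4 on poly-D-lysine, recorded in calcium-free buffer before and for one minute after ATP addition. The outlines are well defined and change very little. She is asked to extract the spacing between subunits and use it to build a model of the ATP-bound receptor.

Each outline arises from a protein interacting with both its ligand and its support. Polylysine can delay P2X4's rearrangement by minutes, perhaps through restraint or ATP sequestration. These distances could thus give a resting receptor the label "ATP-bound".

Obtain new movies with loosely adsorbed protein. Treat freshly cleaved bare mica for 30 minutes with 1 M KCl in 10 mM Tris-HCl, pH 8.0. Change to calcium-free imaging saline at pH 7.4, adsorb for about 30 minutes, and wash lightly. After baseline frames, photolyse 200 µM caged ATP with a calibrated flash while collecting two frames per second.

Follow the moving particles and align about ten per time point, without choosing by shape or enforcing symmetry. Measure distances between lobe centres separately in each average, because pooling times blends early lobes with their later spreading. Require reversal on washout and no response to UV alone.

The surface's role has not been cleanly isolated, so verify the spacing in a supported bilayer. Apply the targets only to the imaged domains, as they do not measure pore width.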